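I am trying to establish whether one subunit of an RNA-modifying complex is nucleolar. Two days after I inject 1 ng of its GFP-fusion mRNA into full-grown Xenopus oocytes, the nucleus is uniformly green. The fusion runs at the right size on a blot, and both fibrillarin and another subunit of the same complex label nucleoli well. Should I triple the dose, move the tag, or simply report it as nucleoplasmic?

Try the unchanged construct in embryos first. Oocyte nucleoli are already assembled, so a real resident may fail to accumulate, probably because its sites are taken and rarely freed. Extra mRNA is unlikely to fix that. Dyskerin fails this way while its partner Gar1 succeeds, yet it accumulates in embryos.

Inject 100–500 pg at the one- or two-cell stage, keep your control, and image after gastrulation. Look for a background-corrected nucleolar-to-nucleoplasmic ratio clearly above one. This remedy is known only for dyskerin, so let the pilot decide for your subunit.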